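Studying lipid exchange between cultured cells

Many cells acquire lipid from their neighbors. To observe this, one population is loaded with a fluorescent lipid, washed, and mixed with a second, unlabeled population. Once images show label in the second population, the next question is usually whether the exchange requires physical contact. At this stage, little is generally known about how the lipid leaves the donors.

Always test unfiltered conditioned medium alongside culture inserts for this question. A 0.4 µm insert separates the cells, but it also sieves what they release. Albumin-bound fatty acids and exosomes, the latter roughly 30–150 nm across, can pass. Microvesicles approaching 1 µm and released lipid droplets may be retained, making transfer appear to require contact when it does not.

The following settings are conventional starting points.

1. Keep labeled, washed donors in dye-free medium for about 24 hours. Save the final wash as a carryover control.
2. Centrifuge the collected medium at 300 × g for five minutes. Recover the supernatant with any floating lipid, and verify under the microscope that it contains no donors. Do not sterile-filter it, spin it harder, or freeze it, because these treatments can remove or damage the carriers being sought.
3. Add about 500 µL to each recipient well of a 24-well plate.
4. Set up 0.4 µm inserts at the same donor-to-recipient ratio. Inserts with 1 or 3 µm pores may be added if donor migration is excluded.
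5. Treat further wells with the same medium passed through a 0.4 µm filter. Filter albumin-bound probe separately to detect adsorption.
6. Image at 6 and 24 hours, or later if signal is still developing. Verify internalization with confocal stacks.
7. Subtract background and calculate the fraction lost as 1 − (filtered signal / unfiltered signal).

Signal in both formats means that contact is unnecessary and some carriers are small. Signal from unfiltered medium alone also establishes transfer without contact, and makes large carriers plausible. When neither works, compare direct co-culture before suggesting contact dependence. A controlled positive insert result remains valid.

Support for the size explanation is limited and indirect, so isolate and image the particles before assigning a mechanism. Retention by a 30 kDa filter does not identify vesicles, since albumin is also retained.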